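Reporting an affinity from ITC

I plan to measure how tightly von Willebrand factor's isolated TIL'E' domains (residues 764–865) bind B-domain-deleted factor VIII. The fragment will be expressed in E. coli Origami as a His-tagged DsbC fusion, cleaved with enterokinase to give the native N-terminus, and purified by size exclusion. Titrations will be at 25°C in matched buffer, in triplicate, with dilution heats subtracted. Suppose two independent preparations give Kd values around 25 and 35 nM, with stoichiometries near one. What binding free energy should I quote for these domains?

ITC measures the heat released or absorbed as binding sites fill. The curve's shape gives Kd, while the position of its midpoint gives the stoichiometry, which also reflects how much of each protein is able to bind. That is useful for a disulfide-rich fragment made in bacteria, where incorrect pairing is a reasonable thing to wonder about.

Here, Origami's oxidizing cytoplasm allows disulfides to form, DsbC reshuffles incorrect ones, and size exclusion removes aggregates. A large inactive fraction would push the stoichiometry away from one, and a scrambled fold would be very unlikely to bind factor VIII at tens of nanomolar in two independent preparations. Even if 20% of the titrant were inactive, the free energy would be off by only about 0.13 kcal/mol. Misfolding therefore gives you no reason to discount these values.

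With a 1 M standard state, ΔG° = RT ln(Kd/1 M), and RT is 0.592 kcal/mol at 298 K. A Kd of 25 nM gives −10.4 kcal/mol, and 35 nM gives −10.2 kcal/mol.

Quote **ΔG° ≈ −10.3 kcal/mol (−43 kJ/mol) at 25°C**, corresponding to a Kd of about 30 nM, for isolated TIL'E' binding B-domain-deleted factor VIII. State the buffer, pH and salt concentration, and list both Kd values. The spread of about ±0.1 kcal/mol should be described as the range of two preparations, since the triplicate titrations are technical repeats.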